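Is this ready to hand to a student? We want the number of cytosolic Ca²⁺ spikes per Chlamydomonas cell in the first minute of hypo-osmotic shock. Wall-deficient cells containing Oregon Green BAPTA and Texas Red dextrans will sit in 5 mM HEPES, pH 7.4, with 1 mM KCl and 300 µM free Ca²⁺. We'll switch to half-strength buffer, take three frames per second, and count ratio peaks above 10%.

Spontaneous spiking from bath calcium is the usual concern, but your 300 µM is far below the 10 mM that provokes it.

What catches my attention is that a modified cell is standing in for a normal one, and the modification lies just where the stress acts. It is easy to assume that a more exposed membrane is a more sensitive one. Yet the missing material might help register the stress, or its absence might alter the cell more widely.

For Chlamydomonas, the assumption holds with salt and apparently fails with hypo-osmotic shock, under which wall-deficient cells stay flat. The supporting samples are small, and the wall itself hasn't been proved responsible. Your mild dilution and high cutoff would also drive the count towards zero, so the student would get an empty result with three possible explanations.

Please fix all three before handing it over. Substitute a walled wild type, and replace the half-strength buffer with a fast switch to deionized water containing 50 µM CaCl₂. Then lower the cutoff to 3% above the fitted baseline, held for at least two frames, since the average spike reaches only about 6%. Have the student score unstimulated traces by the same rule. Expect half to two-thirds of the shocked cells to respond, each with about four spikes in that minute.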